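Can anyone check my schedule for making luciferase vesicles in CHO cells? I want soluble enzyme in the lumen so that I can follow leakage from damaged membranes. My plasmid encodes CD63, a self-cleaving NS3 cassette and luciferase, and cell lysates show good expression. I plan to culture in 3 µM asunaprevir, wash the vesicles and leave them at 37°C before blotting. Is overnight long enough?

Leave the asunaprevir out of the main culture and drop the incubation. Enzyme loaded under the drug stays almost entirely attached to CD63, and even three warm days should not be expected to free it. Your assay would then miss leaks because the reporter could not leave the membrane. Uninhibited NS3 seems to cut slowly enough that some fusion is packaged first and cleaved afterward, during production.

Grow the transfected cells serum-free at 37°C for 48 hours. Alongside them, keep one small flask with 3 µM drug to mark the fusion and another expressing unanchored luciferase to measure passive uptake into vesicles. Purify at 4°C by differential centrifugation, iodixanol flotation and a PBS wash.

Blot for luciferase and calculate free/(free + fusion), as well as free signal per particle. Confirm that the free band survives proteinase K unless you add detergent.

This advice rests on Cre in 293 cells, so let your two CHO cultures, with and without drug, show whether it carries over.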